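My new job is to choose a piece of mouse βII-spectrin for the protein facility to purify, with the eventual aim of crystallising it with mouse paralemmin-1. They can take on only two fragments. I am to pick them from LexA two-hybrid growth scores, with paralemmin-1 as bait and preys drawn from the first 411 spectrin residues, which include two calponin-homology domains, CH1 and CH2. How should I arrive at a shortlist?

The natural first move is to clone whole domains, singly and together, and send off whichever grows best. Here that could talk me out of a good project. The full 1–411 region gives no signal, and deleting CH1 to leave 169–411 gives only a weak one. The first helix of CH2 is holding the signal down: once it goes too, in 185–411, the signal is strong. No cut between domains would show me that.

So I will mark helices on my construct map and set 185–411 beside 169–411. I will add 231–349, which works almost as well as 185–411 and is much shorter. Each prey gets an empty bait vector control and a blot, and I will rank them on rising 3-aminotriazole, since weak and strong pairs can look alike without it.

The cut might expose a surface that native spectrin never offers, so I will also seek binding with intact protein before anyone interprets a structure. Provided neither grows with empty vector, 185–411 and 231–349 go to the facility for solubility trials.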